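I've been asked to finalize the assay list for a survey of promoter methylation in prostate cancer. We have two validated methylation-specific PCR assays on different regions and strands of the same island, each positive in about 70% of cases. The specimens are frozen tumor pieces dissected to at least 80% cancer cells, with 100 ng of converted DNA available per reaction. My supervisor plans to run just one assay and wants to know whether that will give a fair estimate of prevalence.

Assays on different regions and strands of an island read different template molecules, because fragmentation separates the regions and bisulfite conversion leaves the strands noncomplementary. That matters when a tube holds only a few tumor copies, as with a few nanograms from urine. One target can be present while the other is missing, and I would then forecast a combined yield only modestly below independence.

What do my tubes hold? At about 300 copies per nanogram, 100 ng represents roughly 30,000 copies, mostly from tumor. Even if conversion damage leaves only a tenth amplifiable, a methylated tumor supplies ample template for either assay. Chance dropout is negligible, so I expect the two to flag largely the same cases. Treating them as nearly independent would promise extra detections that I have no reason to expect.

Patchy methylation could still cause some disagreement, so I'll state which region we measured. I'll choose the assay with the cleaner performance, include the usual conversion and methylation controls, and tell my supervisor that one is enough.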